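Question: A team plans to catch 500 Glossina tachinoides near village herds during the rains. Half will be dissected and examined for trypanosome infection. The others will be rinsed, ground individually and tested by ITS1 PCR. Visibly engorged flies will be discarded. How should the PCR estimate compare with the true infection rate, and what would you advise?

Answer: The PCR treats everything recovered from a specimen as part of it. Such measurements overstate association, because accompanying material gives the same signal. Thus Hsp70 isolated with ribosomes can be mistaken for a partner of the growing chain while actually contacting a ribosomal protein, probably bared during purification.

Here the accompanying material is digested blood, so expect an overestimate. Even thin flies may carry swallowed trypanosome DNA, which reportedly remains for up to eight days in abdomens but 24 hours in heads.

The team should extract only the head plus proboscis, cut off with a fresh blade. This proxy misses midgut-only infections but detects Sodalis, T. vivax, T. congolense and T. brucei, the last well above typical dissection rates.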